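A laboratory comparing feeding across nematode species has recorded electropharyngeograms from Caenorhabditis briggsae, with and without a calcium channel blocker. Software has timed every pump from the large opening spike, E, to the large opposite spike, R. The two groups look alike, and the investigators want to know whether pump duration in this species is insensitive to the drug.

R marks only corpus repolarization, so E-to-R can miss prolonged terminal bulb contraction. Before calling duration unchanged, hand-mark r, the small terminal bulb spike following R with the same polarity, blind to treatment. Compare t(r) − t(E) across animals, leaving unclear spikes as missing. Timed this way, paced wild-type C. elegans pumps lengthen under the L-type antagonist nemadipine-A. Results are mixed between laboratories and may not transfer between species, so check by filming the grinder and timing it from first movement to maximal displacement.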